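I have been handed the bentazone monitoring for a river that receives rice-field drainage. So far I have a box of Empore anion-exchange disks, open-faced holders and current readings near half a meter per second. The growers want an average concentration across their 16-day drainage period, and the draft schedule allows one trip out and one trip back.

My first worry is whether I could even process those disks. In this current, bare ones might start losing integrity around day seven. That figure is poorly established, so I'll put out spares and inspect them. I would only trust bare disks for a screen of one to four days.

For averages, I need 0.2 µm polyethersulfone covers and a matching calibration. Covers won't ensure sixteen days of linear uptake, since half-equilibrium can come in six. I'll find bentazone's linear window and budget extra trips to swap samplers within it.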